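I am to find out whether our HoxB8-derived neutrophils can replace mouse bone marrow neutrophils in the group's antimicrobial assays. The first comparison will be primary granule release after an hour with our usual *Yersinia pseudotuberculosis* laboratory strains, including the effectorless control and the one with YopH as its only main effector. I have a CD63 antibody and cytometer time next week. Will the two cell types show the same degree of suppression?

Most people would start by comparing percentages of CD63-positive cells. With YopH, though, I should expect HoxB8 cells to retain roughly half the uninhibited percentage while myeloperoxidase (MPO) release is blocked. Other vesicles may keep delivering CD63, or MPO's modest rise, only about twofold, could hide residual release. The discrepancy also rests on separate assays with unmatched bacterial doses, and I can't assume marrow cells share it.

So each well must supply both measurements. I'll spin the plate, assay the supernatant for MPO and stain the pellet. Each cell type also gets uninfected wells. Resting CD63 can move independently of fold response, as it does in SYK or BTK knockouts, so borrowing a baseline is unsafe.

For each readout, I'll subtract the matching uninfected value and calculate inhibition as 1 − (increase with YopH ÷ increase with the effectorless strain). I'll record absolute and fold increases over three independent experiments.

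Where inhibition agrees, I'll use CD63. Where it differs by more than noise, I'll add elastase and judge the replacement on released cargo.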